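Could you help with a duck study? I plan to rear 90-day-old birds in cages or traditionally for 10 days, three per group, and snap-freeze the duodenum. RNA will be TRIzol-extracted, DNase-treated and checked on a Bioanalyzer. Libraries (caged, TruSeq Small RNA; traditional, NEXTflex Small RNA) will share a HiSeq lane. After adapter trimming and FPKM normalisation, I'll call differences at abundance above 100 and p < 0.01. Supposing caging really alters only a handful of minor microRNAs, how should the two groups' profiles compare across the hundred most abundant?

Comparing read counts assumes that a given molecule is captured with the same efficiency in every sample. FPKM was developed for long, fragmented messenger RNAs, where each transcript supplies many different fragment ends and sequence preferences partly average out. A microRNA lacks that property. It is about 22 nucleotides long, with essentially one pair of ends, and its recovery depends on how well that particular sequence folds with and ligates to the adapters.

The two kits differ at exactly this step. TruSeq uses fixed adapter ends, which strongly favour some microRNAs over others, whereas NEXTflex is designed to reduce that bias, classically through randomised ends. A twofold difference in capture could pass for a biological effect, and differences between these chemistries are often roughly severalfold, exceeding tenfold for some sequences. Because every caged bird gets one kit and every traditional bird the other, kit and housing cannot be separated.

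Nothing downstream repairs this. Sharing a lane controls sequencing conditions, but the bias is already in the libraries. FPKM adjusts for depth and a nearly constant length, leaving sequence-specific capture untouched, and over-recovery of a few dominant microRNAs depresses the shares of all the others. The abundance and significance thresholds will readily pass these artefacts because they are large and reproducible.

The profiles should therefore look substantially different, even though the true abundances of the top hundred are essentially unchanged. Samples will cluster by kit, ranks will be reshuffled, and probably dozens of abundant microRNAs will appear to rise or fall, while the few real, minor changes may miss the cutoff. All six libraries should be prepared together with one kit, preferably NEXTflex, and raw counts analysed with DESeq2 or edgeR. The hundred most abundant should then agree closely between groups.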